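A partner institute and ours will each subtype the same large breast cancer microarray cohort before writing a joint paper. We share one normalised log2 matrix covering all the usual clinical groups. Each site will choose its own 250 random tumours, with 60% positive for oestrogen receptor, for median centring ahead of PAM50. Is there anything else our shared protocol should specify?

Specify that both sites rebuild their reference after classifying once. Matching receptor proportions still leaves slightly different medians, enough to tip the many borderline tumours. Expect conflicting labels for one tumour in twenty, possibly one in ten on arrays.

Each site should split the full cohort by its first-round subtypes and compute per-gene means. The new reference is the simple average of those subtype means, without Normal-like if that class is rare. Subtract it from the shared matrix and rerun PAM50. Most conflicts should disappear, which you can verify across ten starting subsets.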